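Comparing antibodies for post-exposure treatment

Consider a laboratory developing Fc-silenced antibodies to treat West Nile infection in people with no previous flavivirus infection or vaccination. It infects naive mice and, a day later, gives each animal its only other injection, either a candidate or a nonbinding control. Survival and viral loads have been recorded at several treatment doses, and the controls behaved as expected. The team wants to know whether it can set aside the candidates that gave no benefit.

It can. Such failures deserve suspicion in models of antibody-enhanced dengue, where treatment appears to compete with transferred serum. There, mouse serum can reject antibodies that protect against human serum, so elimination requires human sera, and suppression of their enhancement in culture guides comparisons across epitopes better than neutralization or avidity.

Here, neither the mice nor the intended patients carry pre-existing flavivirus antibodies, so there is no enhancer to match. Compare each candidate with the control at equal doses, using a log-rank test for survival, check viral loads, and advance those that protect.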